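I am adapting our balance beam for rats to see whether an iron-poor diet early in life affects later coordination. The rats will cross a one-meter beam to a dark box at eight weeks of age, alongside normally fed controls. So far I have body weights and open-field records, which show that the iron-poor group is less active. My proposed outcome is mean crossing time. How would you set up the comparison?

Crossing time reflects eagerness to leave the beam as well as skill, so a clumsy animal may arrive first. In Huntington's research, BACHD mice aged 2 to 12 months can be faster than controls on beam and pole despite rotarod deficits, and young N171-82Q mice can be fast on the pole too. Other models are slow. Low activity therefore does not tell you which way your times will go.

The mouse evidence is inconsistent between laboratories and may not transfer to rats. Begin with a pilot using this diet, age and beam, and base your prediction on it.

In the main experiment, position a camera to show the hind paws. Record the wait before setting off separately from the crossing, and count every slip and fall. Compare both time and errors with two-sided tests. Diet may alter size, so repeat the analysis with iron-poor rats within two standard deviations of mean control weight.

Let slips, supported by rotarod performance, carry your conclusion. Rats that rush across while missing more steps have not shown better balance.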